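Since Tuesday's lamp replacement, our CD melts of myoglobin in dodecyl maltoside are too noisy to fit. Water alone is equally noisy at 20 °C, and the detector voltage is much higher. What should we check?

My best bet is that the new lamp is misaligned. High detector voltage means too little light is getting through, and noisy water at 20 °C clears your protein, detergent and temperature ramp.

Start by scanning the empty compartment from about 300 to 180 nm, recording the voltage, and compare it with an old scan at the same settings. A rise at all wavelengths suggests alignment, while one mainly in the far UV suggests oxygen or the wrong lamp. Then work through these:

1. Check the lamp's seating and focus. Following the manual, adjust the lamp or mirror to minimise the voltage at a fixed wavelength after 30 minutes of warmup. Let it cool, disconnect power and wear face protection before opening the housing, as xenon lamps are pressurised.

2. Check the nitrogen purge. A loose cover or disconnected line lets in oxygen, which absorbs strongly below about 200 nm and forms ozone that damages the mirrors. Confirm the flow, reseal the housing and purge for at least 30 minutes before striking the lamp.

3. Compare the part number with the old lamp's. Ozone-free versions have an envelope that blocks the far UV, and no adjustment will fix that.

4. Look for changed settings or an obstruction. Confirm your usual bandwidth and integration time, and check that the shutter opens fully. If the empty scan is normal, clean the cuvette and realign its holder.

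If none of that helps, refit the old lamp if it's still safe to run. Recovery points to a faulty replacement, while no improvement calls for a service visit to check the optics and power supply.

Before using more protein, confirm that water is quiet at 222 nm and check the calibration with camphorsulfonic acid. For an urgent melt, a 2 nm bandwidth and 8 to 16 seconds of averaging may get you by, provided the voltage stays within the instrument's limit.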